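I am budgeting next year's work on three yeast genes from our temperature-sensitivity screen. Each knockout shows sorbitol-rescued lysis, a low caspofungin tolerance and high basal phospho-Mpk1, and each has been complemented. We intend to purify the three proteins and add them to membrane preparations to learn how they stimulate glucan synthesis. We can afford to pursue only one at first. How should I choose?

Choose after establishing which knockouts have defective walls. Your screen would also recover cells that retain glycerol, become overpressurized and reinforce their walls in response. You could spend the year adding a glycerol channel regulator to a glucan synthase assay.

For each knockout and the parent, put washed log-phase cells in water at about 0.7 A600, and monitor relative absorbance with Zymolyase 20T at 150 µg/ml and with no enzyme. Quantify internal glycerol in unstressed cultures, corrected for density, with fps1Δ as a high reference. Then make each knockout gpd1Δ gpd2Δ and rescore lysis, caspofungin tolerance and Mpk1. Do not economize by deleting just one GPD gene, because the other can conceal the rescue.

Fund a candidate that digests rapidly, has normal glycerol and remains sick without glycerol synthesis. That supports a wall role, although it does not prove direct action on the synthase. Redirect any slowly digested, glycerol-rich, rescued mutant toward work on glycerol production and export. Hold candidates with conflicting results, since enzyme resistance alone can reflect remodeling of a damaged wall.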